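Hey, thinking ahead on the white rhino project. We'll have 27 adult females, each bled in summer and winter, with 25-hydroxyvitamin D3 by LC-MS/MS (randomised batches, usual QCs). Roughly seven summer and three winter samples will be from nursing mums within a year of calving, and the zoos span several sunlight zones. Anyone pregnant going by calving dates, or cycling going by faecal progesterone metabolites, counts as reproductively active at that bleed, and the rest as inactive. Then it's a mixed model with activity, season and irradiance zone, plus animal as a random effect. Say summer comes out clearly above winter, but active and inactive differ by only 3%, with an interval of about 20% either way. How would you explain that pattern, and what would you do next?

Serum 25-hydroxyvitamin D3 mainly reflects supply from skin and diet over the preceding weeks. Stronger summer UVB and more time outdoors should raise it whatever a female's reproductive state, and sampling each animal twice keeps fixed differences between zoos out of that comparison.

The nursing mums deserve a thought, because calcium demand could increase vitamin D turnover, and they may cluster in one activity group. However, lactation draws chiefly on bone and calcium-regulating hormones, little 25-hydroxyvitamin D leaves in milk, and the circulating pool generally changes little. They also supply only ten of 54 samples. If all ten fell in a group of about 27 and read 15% low, that group's mean would shift by roughly 6%, well within your interval. Hiding a 20% difference would require their levels to be roughly halved, with nearly all of them in the otherwise higher group, which is unlikely. Since more are nursing in summer, any lowering would slightly understate the seasonal rise.

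I'd read the pattern as a real seasonal change, most likely driven by UVB exposure, with no detectable association with reproductive activity. The interval argues against a large difference but leaves room for one of 10–20%. I'd report it that way, with one refit omitting the nursing samples, which I expect to change little. Next I'd use diet and outdoor-access records to explore the seasonal effect, and examine age, body condition and breeding history to explain inactivity. These results wouldn't justify supplementing vitamin D to improve fertility.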